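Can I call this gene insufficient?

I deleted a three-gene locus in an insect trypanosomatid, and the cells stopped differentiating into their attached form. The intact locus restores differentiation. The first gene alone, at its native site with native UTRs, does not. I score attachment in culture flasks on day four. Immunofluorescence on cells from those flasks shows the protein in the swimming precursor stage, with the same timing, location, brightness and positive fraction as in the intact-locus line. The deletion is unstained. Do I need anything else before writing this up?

Go ahead and report that the gene alone is insufficient to restore differentiation in this background under your culture conditions.

A failed rescue needs more checking when expression is validated in culture but development is scored inside an insect. Trypanosomatids do most of their regulation after transcription, and an add-back that behaves well in medium can lack detectable protein in the gut even while its transcript is present. In that setting, you would have to stain cells from dissected insects beside the intact-locus line before interpreting the result.

Your staining and your attachment scores come from the same flasks, so you have already measured the protein where the phenotype occurs. It is present before the block, in the right place, and at a level that accompanies successful rescue by the full locus. That rescue also shows that the mutant's defect can be reversed.

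Present the attachment counts from independent cultures with the usual wild-type and deletion controls, include the staining, and state the medium and timing. This claim requires no insect infections.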